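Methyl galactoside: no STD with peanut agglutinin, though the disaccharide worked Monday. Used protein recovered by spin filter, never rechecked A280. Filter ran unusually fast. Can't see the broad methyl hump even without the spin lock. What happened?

You most likely lost the protein through a torn or badly seated membrane. The fast spin suggests a leak, and the missing methyl hump without the spin lock says there is little protein in the tube. Peanut agglutinin does bind methyl galactoside, so this isn't a real negative.

Measure A280 on the NMR sample and on the filtrate, if you still have it. About 1 absorbance unit corresponds to 1 mg/mL, or roughly 35 to 40 µM subunits.

1. If the protein is in the filtrate, the filter leaked or had the wrong cutoff. Reconcentrate it in a fresh, rinsed 10 kDa unit, staying within the rated g force. Monday's disaccharide will be there too and binds more tightly, so wash it out with four or five tenfold exchanges.
2. If it is in neither, it probably stuck to the membrane or precipitated, especially if the filter spun dry. Soak the membrane in a little buffer for 15 minutes, pipette gently over it and measure again. Use fresh protein if recovery is poor or the solution is cloudy.
3. If the sample has the expected A280, which I doubt, compare the scans, receiver gain and processing with Monday's. Baseline correction can remove a broad hump.

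For the repeat, use 20 to 50 µM subunits with about 2 mM methyl galactoside and 2 s of saturation, keeping Monday's other settings. Confirm that the hump is visible before starting the long acquisition, and allow more scans because the monosaccharide binds more weakly. If it is still flat, spike the disaccharide into the same tube to test the protein and setup together.

In future, spin buffer through each new filter first, which exposes gross leaks and removes glycerol that would overlap your sugar signals, and keep every filtrate until you have checked A280.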